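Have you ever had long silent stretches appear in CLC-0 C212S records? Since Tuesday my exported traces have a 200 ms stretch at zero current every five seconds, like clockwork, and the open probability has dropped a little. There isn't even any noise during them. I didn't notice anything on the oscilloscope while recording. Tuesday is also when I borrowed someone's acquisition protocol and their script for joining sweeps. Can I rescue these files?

Those stretches are almost certainly padding between sweeps, and the files should be recoverable. A closed channel still has baseline noise and doesn't keep time. The borrowed protocol probably records episodically, with 200 ms of dead time that the script fills with zeros, lowering your apparent open probability.

Open an original file in the acquisition software and compare sweep duration with the start-to-start interval. Sweeps of 4.8 s starting every 5 s would settle it. If the zeros fall within the recorded time, check whether the script blanks a voltage step, in which case the originals should still contain those samples.

To rescue the analysis:

- Re-export the sweeps separately. If you only have joined files, mask the runs of identical values before any filtering.
- Calculate open probability over recorded time only. Padding would have lowered it by about 4% of its value, so 0.50 would read as 0.48.
- Treat each sweep as a separate segment, discarding or censoring the dwells at either end. Splicing the ends together would create false dwell times.

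Anything that happened between sweeps is lost, but that costs little with fast gating over tens of milliseconds. If open probability remains low, compare the borrowed protocol's voltage and filtering with yours. For future recordings, switch to gap-free acquisition.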